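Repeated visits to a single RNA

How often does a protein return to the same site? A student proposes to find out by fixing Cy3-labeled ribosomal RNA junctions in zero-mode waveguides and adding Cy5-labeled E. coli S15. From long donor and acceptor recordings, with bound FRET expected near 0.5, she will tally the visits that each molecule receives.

A quick tally of midpoint crossings can credit some RNAs with visits they never received. In some waveguides the acceptor intensity, A, wanders upward while the donor intensity, D, holds steady, and the FRET ratio rises with it. A true visit also dims the donor, so the tally must require both changes.

Identify such traces by viewing both channels, and discard frames where the donor blinks or bleaches. Estimate the donor level without FRET, D0, from the median of its upper plateau. Then calculate M = A × (D − D0)², which stays small when only the acceptor moves. Give each trace one threshold above the noise, trying first one eighth to one quarter of the bound M level where stray signal is faintest. Confirm that each run above it starts and finishes with opposing steps.

The calculation is practical for S15 with a stable donor, although no gain in accuracy over hand-set cutoffs has been established. Use it wherever the corrected FRET baseline approaches the midpoint, and count clean, well-separated traces in the ordinary way.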